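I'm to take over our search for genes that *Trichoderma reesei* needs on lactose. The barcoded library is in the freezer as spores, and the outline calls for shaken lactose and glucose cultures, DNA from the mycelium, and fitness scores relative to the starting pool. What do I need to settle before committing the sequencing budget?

My main concern is what to harvest. In the related *T. atroviride*, liquid mycelium gives replicate correlations of only around 0.1 against the starting pool, while new conidia from plates give around 0.6. So I can't assume that shaking buys reproducibility. Nor can I assume plates will win, since it's an open question whether other fungi behave that way, and the benefit could fade once I score lactose against glucose.

I'll thaw one pool, prepare every starting sample the same way, and set up twelve cultures covering two sugars, two formats and three replicates. For plates, the *T. atroviride* schedule of 84 hours at 28 °C is a starting point, provided my strain sporulates on both sugars. Then I'll compare lactose-versus-glucose scores for replicate correlation, scatter and dropout of known lactose-utilization mutants.

If both look bad, I'll try more inoculum, reads and replicates, and recheck whether that helped. If both look equally good, flasks suit our fermentation interests. If plates clearly win, I'll spend the budget on a spore-to-spore screen.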